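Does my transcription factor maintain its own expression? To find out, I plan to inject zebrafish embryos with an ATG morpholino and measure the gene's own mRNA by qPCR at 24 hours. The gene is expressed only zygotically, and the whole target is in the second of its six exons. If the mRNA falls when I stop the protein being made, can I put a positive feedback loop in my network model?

Not from that result alone. You are assuming that the morpholino affects only translation, but one that binds inside an internal exon can make the cell skip that exon. This happens in zebrafish even when the target covers the start codon. Normal mRNA could therefore fall without any feedback.

Confirm the target's genomic position, then collect embryos at your experimental dose and stage. Run RT-PCR from exon 1 to exon 3 and look for a shorter product. Check the neighbouring introns for retention too, adding an intronic primer if they are long. Treat the RNA with DNase, include a reaction without reverse transcriptase, and compare with control-injected siblings. Sequence any enriched abnormal band, and quantify correctly spliced RNA against a reference transcript.

An enriched abnormal product means the morpholino is disturbing the very RNA you use as a readout. A fall in normal product alone is ambiguous, since mis-spliced RNA can decay or fail to amplify. Leave the loop out until a non-overlapping morpholino, checked in the same way, supports it.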